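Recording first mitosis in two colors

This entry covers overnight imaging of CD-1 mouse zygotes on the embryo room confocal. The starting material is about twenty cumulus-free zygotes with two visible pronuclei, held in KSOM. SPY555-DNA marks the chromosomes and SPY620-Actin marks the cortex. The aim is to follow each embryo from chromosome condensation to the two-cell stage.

Steps 2 and 6 matter most. The porous zona pellucida looks like no obstacle to small dyes, but zygotes stained without it are reported to be much brighter. Try removal before extra dye or light, which can interfere with mitosis.

1. Reserve some intact siblings, some for staining and some to leave unstained, so that you can judge brightness and health later.
2. Place the rest in acid Tyrode's, a few at a time. Keep watching and collect them the instant the zona is gone, because lingering in acid damages them.
3. Pass them at once through several KSOM drops to clear the acid. Pipette gently, as they are now sticky and delicate. Keep a few unstained.
4. Stain in 500 µL KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin for 1.5 hours at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes labeling less consistent. These are working values and may not be optimal.
5. Rinse into medium with each dye at 1:1,500 and load the chamber in it. Only now add mineral oil to limit evaporation.
6. Set exposure on zygotes prepared in this same way, allowing room for chromosomes to brighten as they condense. Settings from intact embryos may saturate the image and deliver needless light. If both preparations share an exposure, set it on the brighter and confirm that the dimmer is usable. Otherwise, use separate settings.
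7. Image stained siblings of both kinds at identical, unsaturated settings. For each channel, calculate gain = (zona-free intensity − background) / (intact intensity − background). This check matters because the benefit rests on a single laboratory's qualitative report. The difference reflects preparation and should not be read as biology.
8. Compare mitotic timing and cleavage across the groups. Delay in unstained zona-free embryos points to acid or handling, while further delay in stained, imaged ones points to dye or light.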